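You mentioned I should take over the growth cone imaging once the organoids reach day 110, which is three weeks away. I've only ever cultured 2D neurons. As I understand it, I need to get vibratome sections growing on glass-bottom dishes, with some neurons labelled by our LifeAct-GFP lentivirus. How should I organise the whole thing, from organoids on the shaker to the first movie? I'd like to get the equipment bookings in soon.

Plan around cutting and plating in one session, because slices left floating for days can fail to attach to glass. Label whole organoids at day 108, slice and plate at day 110, and aim for a first movie about five days later. Book a half day on the vibratome and hood for day 110, a short microscope check around day 114, and three or four half days on a spinning disk or other confocal with heating and CO2 between days 115 and 123. Add a backup slicing slot a week after the first, keeping those organoids intact.

Use the next three weeks for a practice run on spare organoids, as embedding and attachment are the new skills. Confirm your lentivirus approval covers the vibratome and imaging room, and test the virus on 2D neurons.

On day 108, add virus in a small volume, trying three doses over a tenfold range, and replace the medium after 24 hours. This labels cells near the rim. The day before slicing, coat the dishes with 0.1 mg/mL poly-D-lysine, wash well and leave in 10 to 20 µg/mL laminin overnight. Compare that with a Matrigel coating in your practice run.

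On the day, blot three or four organoids and embed them in 3% low-melting agarose cooled to about 37 to 40°C. Cut 200 to 250 µm sections in cold, sterile HBSS, advancing at roughly 0.1 mm/s. Ease off the agarose and let them recover in the incubator for just 1 to 3 hours. Choose slices with a healthy rim, including rings, since the dead centre tends to drop out. Plate in barely enough of your usual medium, with antibiotics, to cover them, and keep the dishes humidified and still overnight.

Top up next day, then half-feed gently every two to three days. Expect GFP about four to seven days after adding virus and first outgrowth about four days after plating. If promptly plated slices keep lifting, use 0.5 mm pieces anchored with a little Matrigel.

For the movie, switch to warm phenol red-free medium and let the dish settle on the stage for 30 minutes. Start with a 60x or 63x objective, focus lock and low laser power, taking a frame every 2 to 5 seconds for 5 to 10 minutes. Choose isolated, dim growth cones, because high LifeAct expression alters actin dynamics.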